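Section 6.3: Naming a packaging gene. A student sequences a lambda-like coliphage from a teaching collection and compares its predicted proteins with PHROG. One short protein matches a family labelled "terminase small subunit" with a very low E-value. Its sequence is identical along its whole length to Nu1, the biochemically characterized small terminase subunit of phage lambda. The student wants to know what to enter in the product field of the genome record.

Ordinarily one copies the family label, which fails when the family itself is misnamed. That probably happened to phrog_800 in the September 2021 release. In Kuttervirus, this supposed small terminase duplicates the one in the usual terminase pair, lies far away among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. Such agreement overrides even a strong family match. Here, however, the protein is identical to Nu1, so its function rests on direct biochemistry and does not depend on the family's name. The student should enter "terminase small subunit" and move on.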